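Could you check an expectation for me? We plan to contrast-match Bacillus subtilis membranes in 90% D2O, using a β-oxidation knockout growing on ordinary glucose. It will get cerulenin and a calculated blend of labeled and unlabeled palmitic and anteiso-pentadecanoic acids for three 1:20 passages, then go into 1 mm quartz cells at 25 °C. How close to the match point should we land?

Your prediction depends on the final composition being that of the feed, with the original material diluted to nothing. Such estimates overlook whatever a living system goes on making for itself, so they flatter the purity.

Three passages imply about 0.01% inherited chains. Under your conditions, though, clearing native fatty acids and adapting the cells takes roughly five to eight, on the limited evidence available. Lingering synthesis may be why, but that hasn't been tested. I can't put a number on your mismatch, but leftover chains with the wrong deuterium content could give scattering that you would mistake for membrane structure.

Allow for eight passages, and run GC/MS on methyl esters from each. Watch the iso-branched species and anteiso-17:0. Chains made in your medium will be partly deuterated, so their mass spectra also separate homemade palmitate from the supplied kind. Check the inhibitor with a parallel cerulenin culture given no fatty acids, which should fail to grow. Harvest when native chains fall below your tolerance, then analyze that sample and calculate the match from its measured abundances, since cells choose their own ratio of the two acids.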